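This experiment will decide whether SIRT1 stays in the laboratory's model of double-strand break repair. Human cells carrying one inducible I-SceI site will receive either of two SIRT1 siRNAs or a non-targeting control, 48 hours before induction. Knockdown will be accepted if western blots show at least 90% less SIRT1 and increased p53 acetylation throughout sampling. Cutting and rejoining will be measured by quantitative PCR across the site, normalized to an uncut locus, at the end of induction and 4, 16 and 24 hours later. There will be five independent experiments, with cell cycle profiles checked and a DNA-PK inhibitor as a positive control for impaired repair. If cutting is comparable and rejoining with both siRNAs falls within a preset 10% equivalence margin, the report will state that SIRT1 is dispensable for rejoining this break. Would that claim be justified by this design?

Recovery of the PCR product can mislead if cells that were never cut outgrow those carrying a break. Comparable cutting, cell cycle profiles and an early sample at four hours make that less worrying, and the DNA-PK inhibitor will show whether the assay can register impaired repair. The time course should also expose a substantial delay that an endpoint would miss. PCR across the site may not distinguish perfect joins from small insertions or deletions, but the claim concerns rejoining, so fidelity is a separate matter. With two siRNAs and confidence intervals inside the preset margin, I would accept that rejoining was essentially unchanged.

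Unchanged in the presence of how much SIRT1, though? The acceptance rule allows a tenth of the normal protein to remain, while calling it dispensable means that repair works with none. SIRT1 is an enzyme, able to act repeatedly, and each cell has just one induced site to repair. A small remaining pool, concentrated at that break, could plausibly do the whole job while barely showing on a western blot.

Increased p53 acetylation helps by showing that activity has fallen enough to affect one substrate. It does not show that activity has become limiting at the break, where the requirement could be far lower. Nor does the second siRNA resolve this, since both leave a remainder. If a few percent of normal SIRT1 suffices, all five experiments would show convincing equivalence, and the laboratory would remove a necessary protein from its model. I cannot say that this is the likelier explanation, but I am sure the design cannot exclude it.

The claim would therefore go beyond the evidence. I would report that depleting SIRT1 by at least 90% left rejoining within the margin. Because the decision is whether to drop it altogether, I would first run the same assay in verified SIRT1 knockout cells from this reporter line, used soon after editing to limit adaptation, and call it dispensable only if equivalence holds there.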